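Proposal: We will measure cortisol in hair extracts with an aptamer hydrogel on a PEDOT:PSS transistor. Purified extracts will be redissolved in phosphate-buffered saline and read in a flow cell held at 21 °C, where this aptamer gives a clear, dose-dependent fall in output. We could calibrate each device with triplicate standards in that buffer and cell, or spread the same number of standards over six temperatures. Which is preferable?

Review: The first option trusts an indirect signal under just one condition. Where detection depends on a further step after recognition, a change of conditions can disable that step and hide the target. In these sensors the step is probably a rearrangement of the DNA, and warming can abolish or invert the response although cortisol still binds.

For that to spoil a calibration, the device must either operate where it is silent or meet its samples and standards under different conditions. Here it responds clearly at 21 °C, and everything passes through the same controlled cell in the same buffer. Curves at other temperatures would never be used. Take the first option, allow about 15 minutes per standard, and read the extracts against each device's own 21 °C curve.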